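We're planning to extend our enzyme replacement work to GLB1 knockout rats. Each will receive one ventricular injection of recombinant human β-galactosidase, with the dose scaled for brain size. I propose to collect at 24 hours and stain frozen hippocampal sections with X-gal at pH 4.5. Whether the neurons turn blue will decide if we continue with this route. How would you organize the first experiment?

Don't let a 24-hour sample decide the route's future. In knockout mice given a single 100 μg dose, hippocampal neurons on the injected side are unstained at 3 and 24 hours, when activity sits around vessel-like structures, yet they stain at 48. Even in mice this rests on inspecting images, and whether rats keep the same schedule is unknown. Treat 48 hours as a starting point to test.

Begin with two or three dosed rats at 24 hours and another two or three at 48. Process their sections in a single run with a neuronal marker. Add wild-type tissue to show that the stain works and untreated knockout tissue to show background.

Completely blank dosed brains beside blue wild-type sections call for checking cannula placement and enzyme activity. Color confined to vessels at both times calls for trying 72 to 96 hours before abandoning the route, with no guarantee that the wait will help. If neurons stain at 24 hours, your proposal stands. If they need 48, run the main rat experiment at 48.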